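A hasty reader takes a fluorescent protein as proof that maleimide dye has reached the intended cysteine. But the cysteine may be locked in a disulfide dimer, and overnight incubation then labels amines. Even a successful binding assay won't reveal the substitution.

A correct mass can be just as deceptive. Some oxygenases make a cyclic peroxide, but with the customary iron supplement an equally heavy isomer can appear instead, probably because unbound iron splits the peroxide. In each case, a supposedly single-purpose step performs extra chemistry.

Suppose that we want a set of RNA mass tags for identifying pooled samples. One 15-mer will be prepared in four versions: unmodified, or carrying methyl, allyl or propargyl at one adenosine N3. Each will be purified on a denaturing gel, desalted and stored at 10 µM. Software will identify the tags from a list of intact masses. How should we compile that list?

The tags will be identified only after handling that could alter them, so match the parts.

- The overlooked reactive site was an amine or a peroxide, and is now the alkylated adenine ring.
- The trusted step was dye incubation or iron addition, and is now gel purification.
- The resulting error was a wrong structure, and would now be missing tags and unexplained peaks.

Purified propargyl RNA reads +28.03 Da, although it reads +38.02 when crude. It probably opens to a +56.03 formamide and then deformylates, keeping a clickable alkyne. Methyl and allyl convert only partly, so each may give three peaks.

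Build the list by measuring every tag separately, crude and purified, against unmodified RNA. Expect to enter +28.03 for propargyl; +14.02, +32.03 and +4.03 for methyl; and +40.03, +58.04 and +30.05 for allyl. Because the isotope envelopes near +28, +30 and +32 overlap, pool only tags that a trial mixture shows you can distinguish.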